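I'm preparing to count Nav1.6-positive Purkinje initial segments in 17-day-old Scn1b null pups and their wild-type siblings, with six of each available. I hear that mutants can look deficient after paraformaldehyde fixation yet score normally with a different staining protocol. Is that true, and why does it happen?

Yes. With glyoxal and a suitable antibody, nearly all these segments stain in both genotypes. The apparent deficit may come from obscured epitopes or a weak antibody, or perhaps nulls carry less Nav1.6, which only a sensitive stain catches. Split each genotype evenly between paraformaldehyde and glyoxal, and test two antibodies on both, beginning with glyoxal and the alternative antibody. Using one landmark, such as Kv1.2-positive pinceaux verified in both groups, score each pup blind for fraction and unsaturated brightness. If the counts match but nulls remain fainter, report reduced signal instead of loss.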